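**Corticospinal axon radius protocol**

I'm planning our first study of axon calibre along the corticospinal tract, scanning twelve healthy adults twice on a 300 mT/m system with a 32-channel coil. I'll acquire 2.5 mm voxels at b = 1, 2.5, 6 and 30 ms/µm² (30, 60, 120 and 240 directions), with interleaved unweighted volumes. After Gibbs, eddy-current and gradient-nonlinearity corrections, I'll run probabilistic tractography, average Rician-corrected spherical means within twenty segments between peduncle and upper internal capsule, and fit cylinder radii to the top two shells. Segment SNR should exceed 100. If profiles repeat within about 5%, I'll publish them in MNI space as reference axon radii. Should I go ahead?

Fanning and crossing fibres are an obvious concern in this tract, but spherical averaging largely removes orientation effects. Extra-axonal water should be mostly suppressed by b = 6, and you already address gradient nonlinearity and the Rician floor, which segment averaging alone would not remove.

But what would show that the remaining signal comes from one population of cylinders? Two spherical means fitted with an amplitude and a radius leave no residual, and any glial contribution would repeat on rescanning. Your dense directions offer a test. The second-order harmonic, or spherical variance, carries the same perpendicular attenuation, so it must give the same radius if the model holds. Other structures can contribute unequally to the two orders and separate the estimates. Round somas cancel from the variance, but thick processes need not, so neither estimate is safely axonal.

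I would scan as planned, with two changes to the analysis. First, compare both radii in each coherent segment, estimating parallel diffusivity from b ≤ 6. Second, if a gap persists beyond what noise or plausible diffusivities explain, publish both as effective MR radii, without attributing them solely to axons. Agreement would support the model without proving it.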